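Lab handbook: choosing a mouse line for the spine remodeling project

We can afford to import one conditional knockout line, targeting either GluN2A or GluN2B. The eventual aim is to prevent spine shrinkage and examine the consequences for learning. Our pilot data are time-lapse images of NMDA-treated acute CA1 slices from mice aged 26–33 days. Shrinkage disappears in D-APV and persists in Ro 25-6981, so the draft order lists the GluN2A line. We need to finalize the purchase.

1. Hold the order, because the pilot has not excluded GluN2B. Shrinkage depends on agonist binding to that subunit and survives the allosteric reduction of current by Ro 25-6981.
2. Rerun the assay with vehicle or 2 µM conantokin-G, present from 40 minutes before recording until the end. This peptide competes at the GluN2B glutamate site, where the signal begins.
3. Choose the GluN2B line if most volume loss at 50–60 minutes is prevented, since deleting GluN2A should spare shrinkage.
4. Image knockout slices before starting behavioral work, because the peptide's selectivity is only partly established.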